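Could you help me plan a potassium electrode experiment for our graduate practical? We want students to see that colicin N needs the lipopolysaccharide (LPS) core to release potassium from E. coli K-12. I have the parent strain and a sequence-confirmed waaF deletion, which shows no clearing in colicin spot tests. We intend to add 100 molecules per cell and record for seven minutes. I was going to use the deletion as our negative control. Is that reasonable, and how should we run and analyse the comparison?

Yes, use it. Negative controls go wrong here when the deleted gene only supplies a sugar precursor, as galU does. A little receptor may still be made, and with about a million LPS molecules per cell, even a small remainder could serve a low dose. Such a strain can grow fairly well with colicin yet release potassium almost like its parent.

Your strain lacks WaaF, the transferase that attaches the second heptose. The sugars beyond that point have nothing to attach to, however much precursor is available. It is the safest control for colicin N, so the ordinary comparison applies.

1. Grow both strains to mid-log phase and wash them. Use about five billion cells in 6 ml at 37°C for each run. Keep the salt low, because 300 mM NaCl prevents colicin N from binding LPS in vitro.
2. Calculate the dose in moles as molecules per cell multiplied by cell number and divided by Avogadro's number. Here, 100 × 5 × 10⁹ / (6.022 × 10²³) gives 0.83 pmol.
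3. Pilot both strains at that dose for the full seven minutes before the class meets.
4. In each run, allow about five minutes for the cells to reaccumulate potassium. Add colicin one minute after the baseline stabilises, and record every five seconds.
5. Record an untreated trace for each strain under the same conditions.
6. Zero every trace at the time of addition and subtract the matching untreated drift. Divide the mutant's corrected initial slope by the parent's.
7. Collect at least three independent runs, and call the mutant a non-responder only if it matches its own untreated control.

If the parent responds and the mutant does not, the students can conclude that efflux at this dose requires the part of the core that the mutant lacks. You do not need additional strains for that demonstration.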